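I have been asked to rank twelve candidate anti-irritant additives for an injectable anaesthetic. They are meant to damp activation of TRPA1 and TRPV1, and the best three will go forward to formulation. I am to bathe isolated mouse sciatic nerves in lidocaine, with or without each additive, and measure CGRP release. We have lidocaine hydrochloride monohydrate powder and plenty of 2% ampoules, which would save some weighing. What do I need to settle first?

My ranking will only mean something if the release depends on the channels, so the lidocaine concentration comes first. The ampoules are well above 30 mM. Already at 30 mM, CGRP comes out by a route that bypasses both channels, and nerves lacking both look much like normal ones. I could discard an excellent inhibitor that way. At 10 mM, release needs the channels, and normal nerves give a bigger signal than at 30 mM anyway.

I'll dissolve the powder at 2.89 mg/mL in synthetic interstitial fluid, pH 7.4. Each nerve gets one five-minute exposure at 32°C, with additive or vehicle, and I'll subtract its preceding baseline.

Before screening, I want to see release nearly vanish in a few double-knockout nerves, or I'll recalibrate. If I can't get those mice, 10 μM BCTC plus 50 μM HC030031 offers a less certain check.

Additives may inhibit only partly, and detecting complete channel loss doesn't prove I can detect that. I'll include a known partial inhibition and, once I can resolve it, screen all twelve at 10 mM.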